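Dear student,

An error bar covers only the things that were allowed to vary, so it can be narrow around a fragile answer.

Geneticists meet this when estimating migration between heavily mixed populations. One run of their program gives a tight interval, yet a fresh run on identical data may reverse the direction of movement, probably because so little trace of direction survives the mixing.

Chemists simulating ring-shaped peptides can even rerun the calculation and get the same wrong shape, because every repeat faces the same energy barrier. It takes a changed protocol to expose the trap. In each field, a procedure agrees with itself better than it deserves to. That brings me to your plan.

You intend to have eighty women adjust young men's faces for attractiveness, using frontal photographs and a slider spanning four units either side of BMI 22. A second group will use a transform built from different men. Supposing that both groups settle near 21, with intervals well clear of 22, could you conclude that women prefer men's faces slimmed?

Each interval resembles the geneticist's single run, and your second group resembles the chemist's repeat. It changes the people while preserving the presentation. You would risk mistaking a result about photographs for a general taste for leanness.

As it happens, new raters or source faces move this optimum by only a tenth or two of a unit. Showing 3D models in front and half-profile views raises it by about 1.4, enough to erase the slimming. Nobody knows why, and unlike the chemist, you have no reference that identifies the right answer.

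So claim only a preference in frontal photographs. To go further, give the same women both formats in randomized blocks, and test each against 22 before pooling. A combined mean could show slimming that comes entirely from the photographs.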